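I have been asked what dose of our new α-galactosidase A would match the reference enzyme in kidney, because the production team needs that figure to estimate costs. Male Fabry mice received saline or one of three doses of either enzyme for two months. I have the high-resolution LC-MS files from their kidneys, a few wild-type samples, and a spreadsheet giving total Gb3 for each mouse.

An equivalent dose is only as good as the response I fit, and these totals include material that hardly responds. Kidney Gb3 with one or two extra ceramide hydroxyls persists under enzyme treatment. Both curves could therefore flatten near half of saline, and I might mistake a shared plateau for equal potency.

I will return to the raw files and extract the zero-, one- and two-hydroxyl classes, using one species list fixed on pooled saline and treated extracts. After normalizing to internal standard and protein, I will sum each class per mouse.

The non-hydroxylated sum becomes my response. At each dose I want the between-enzyme ratio of geometric means with its confidence interval. Then I will fit against log dose and find where the enzymes give equal reductions. Doses that bring both to wild-type baseline cannot rank them.

Sharper discrimination is expected from arithmetic but unproven, so I will fit totals too and check that the hydroxylated classes stay flat. Production gets those classes separately, since they remain stored substrate.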